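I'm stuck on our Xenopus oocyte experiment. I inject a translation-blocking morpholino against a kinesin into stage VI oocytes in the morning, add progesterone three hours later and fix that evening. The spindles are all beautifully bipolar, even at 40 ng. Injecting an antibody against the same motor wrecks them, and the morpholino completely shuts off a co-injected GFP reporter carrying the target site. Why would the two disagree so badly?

Most likely the oocyte already has all the kinesin it needs. A morpholino only stops new synthesis, and stage VI oocytes carry large stores of maternal protein that will barely fall in a day. The antibody hits that existing pool, whereas your reporter starts from nothing and only shows that the morpholino can block its target.

The quickest check is to blot injected and control oocytes at your usual fixation time, loading about one oocyte per lane. Then inject 20 to 40 ng, hold at 16 to 18°C, and blot at 24, 48 and 72 hours, adding progesterone once the protein is well down. Keep control morpholino oocytes alongside and score white spot formation, since maturation declines with time in culture.

If the protein still rises during maturation, the endogenous message may be escaping. In laevis, check the target site in both the L and S homeologs. It's also possible that the antibody is hitting something else, especially if good depletion leaves spindles normal. Test that with matched control IgG in the same azide-free buffer, and with antibody preabsorbed against its antigen.

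If the protein simply won't turn over, more morpholino won't help. Try Trim-Away with your antibody and TRIM21, a dominant negative construct, or a selective inhibitor if your motor has one.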